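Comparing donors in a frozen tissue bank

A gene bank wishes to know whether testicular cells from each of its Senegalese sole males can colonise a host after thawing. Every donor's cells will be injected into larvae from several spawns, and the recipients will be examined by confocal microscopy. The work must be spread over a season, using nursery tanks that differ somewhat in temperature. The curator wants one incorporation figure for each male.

Every donor should be tested in larvae at the onset of metamorphosis. Roughly a quarter of such hosts can be expected to incorporate cells, while earlier pelagic larvae and those finishing metamorphosis yield about a tenth or fewer. Taking the youngest available fish to avoid rejection can thus make a sound donor appear poor, and better imaging cannot recover cells that never became established.

1. **Forecast each session.** Metamorphosis begins about ten days after hatching at 22 °C and later in cooler water. Standardise the tanks or use local records. The approximation days ≈ 220 / temperature in °C is an untested fallback.
2. **Confirm the stage.** Inspect each spawn daily and collect larvae near 5.2 mm showing the first metamorphic changes. Early eye migration is allowable, but full settlement is not. Allocate the selected larvae among donors at random.
3. **Set group sizes.** Divide the positives required per donor by (expected survival × 0.27), and allow extra fish.
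4. **Prepare the cells.** Thaw and dissociate fragments frozen in L-15 containing 1.5 M DMSO, 0.5% BSA and 5.5 mM glucose, then stain with PKH26.
5. **Transplant.** After one minute of anaesthesia in seawater with 75 mg/L MS-222, place about 13 nL in the peritoneal cavity using a ground needle with a 40–60 µm opening. Keep cell concentration equal among donors.
6. **Rear the hosts.** Hold replicate groups at about 20 °C beside uninjected siblings, which reveal background deaths and autofluorescence.
7. **Image at three weeks.** For each donor and spawn, express larvae with labelled cells in the gonadal region as a fraction of those imaged. List survival separately.

These figures describe colonisation and do not demonstrate donor gamete production. The best injection day is also known only approximately, and a bank can refine it by testing nearby ages with expendable tissue.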